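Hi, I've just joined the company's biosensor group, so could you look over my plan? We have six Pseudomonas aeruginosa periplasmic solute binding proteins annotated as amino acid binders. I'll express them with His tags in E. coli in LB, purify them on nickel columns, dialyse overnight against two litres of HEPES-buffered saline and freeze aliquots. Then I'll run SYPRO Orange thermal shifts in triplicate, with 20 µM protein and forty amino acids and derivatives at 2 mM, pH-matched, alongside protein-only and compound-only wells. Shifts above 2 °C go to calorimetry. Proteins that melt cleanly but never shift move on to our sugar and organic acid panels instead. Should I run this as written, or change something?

Most of these ingredients look harmless. Imidazole from the column is greatly diluted by dialysis, and a His tag is unlikely to block a cleft between two domains. HEPES changes pH somewhat on heating, but equally across matched wells. Compound-only wells cover fluorescence from the additives, while calorimetry will catch shifts caused by something other than binding.

LB and the E. coli cells deserve more thought, because both are full of amino acids, exactly what these proteins should capture. A tight binder can close around its ligand during expression and carry it through the nickel column. Would two litres of buffer remove it? Only free ligand crosses the membrane, and concentrated protein keeps rebinding whatever it releases, so an overnight dialysis could leave much of it occupied. My protein-only reference would then be an already stabilised complex, with a perfectly clean melt.

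That need not hide everything. At 2 mM, the added compound is a hundredfold above the protein, and more of the same ligand should usually raise the melting temperature further. But a weaker ligand must compete with the resident one, and slow release could also blunt the response. Real shifts could fall below 2 °C, and I would then send an amino acid binder to the sugar panel, with no control to reveal the mistake. Occupied sites would also distort the calorimetry on my hits.

Unfolding the protein while it is on the resin lets bound ligand wash away. Proteins of this family often refold well, although I cannot assume all six will, so I need untreated material for comparison.

I will change the purification: wash with 6 M guanidine on the column and refold gradually before elution and screening. I will also melt an untreated portion alongside, trusting negatives only when the refolded protein retains a cooperative transition. Carried-over ligand is an unproven risk for these six, but likely enough that I would not reassign any without stripping it first.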